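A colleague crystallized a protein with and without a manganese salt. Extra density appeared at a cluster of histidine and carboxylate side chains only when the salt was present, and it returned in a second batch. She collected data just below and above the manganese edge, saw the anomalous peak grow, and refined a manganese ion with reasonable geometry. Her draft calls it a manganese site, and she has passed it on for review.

The draft may give manganese sole credit for a site that is partly or mostly zinc. Zinc from reagents, labware or the protein generally binds these ligands more tightly, and an equal mixture still gives about a threefold jump at the Mn edge. Repeat batches and sensible geometry do not settle identity. Nor would purity calculations, or an empty site with dilute zinc alone. How often zinc intrudes is not established, so the essential revision is to measure this site at the zinc edge.

1. Take emission spectra at about 12 keV from both kinds of crystal to learn which metals are present anywhere in the samples.
2. Scan the edges of zinc and every other candidate. Using one crystal and a low dose, collect anomalous data at 6.50 and 6.60 keV for Mn, 9.60 and 9.70 keV for Zn, and 7.07 and 7.17 keV if Fe is seen.
3. Make anomalous difference maps with the same phases and resolution. Since σ heights vary with noise, convert each peak to A = f″(S) × site peak / mean sulfur peak, using well-ordered sulfurs. Take f″(S) as 0.8 for the Mn pair and 0.4 for the Zn pair.
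4. Fit the occupancies q in A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn). At 6.50, 6.60, 9.60 and 9.70 keV, use 0.5, 3.9, 2.1 and 2.1 for Mn, and 1.0, 1.0, 0.5 and 3.9 for Zn. Weak sulfur peaks and differing B-factors make the answers rough.
5. Grow the same crystal form with 1 mM MnCl₂ plus 10 µM ZnCl₂, and check that zinc's relative signal increases. Millimolar zinc may precipitate the protein.

Jumps at both edges mean that she should report a mixed site. Her present wording stands only if adequate data show no jump for any competitor. Without more beam time, she should call the assignment provisional.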